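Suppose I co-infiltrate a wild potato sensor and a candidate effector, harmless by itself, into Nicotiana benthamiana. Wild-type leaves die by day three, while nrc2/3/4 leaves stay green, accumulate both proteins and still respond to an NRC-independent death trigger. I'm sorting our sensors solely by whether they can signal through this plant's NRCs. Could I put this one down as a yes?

You are joining components from different species, and such combinations can fire without their proper cue. A foreign sensor may activate the resident NRC helpers unaided, so the accompanying effector gets undeserved credit. Someone identifying effectors would then need the knockout plus a quiet donor-species NRC.

But that misleads only when the claim concerns what started the signal, and yours concerns its route. Whether or not the effector contributes, death needs the sensor and disappears without the helpers. Your controls exclude failed expression and a general inability to die. Record it as a yes, with no helper replacement needed.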